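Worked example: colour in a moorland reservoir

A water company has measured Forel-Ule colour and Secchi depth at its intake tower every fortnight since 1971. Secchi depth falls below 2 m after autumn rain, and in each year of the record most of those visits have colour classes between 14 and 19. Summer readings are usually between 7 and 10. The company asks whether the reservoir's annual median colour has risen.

A hasty colour trend can mistake a change of equipment for browning. That happens when early crews carried only the Forel set (1-11) and later ones added the Ule set (12-21), and it shows as years in which turbid water almost never reaches 12. Here, turbid water scores 14 to 19 every year, so the Ule set was in use from the start. No period needs excluding on this account. Keep the whole record, carry out the usual quality checks, and test the annual medians with a Mann-Kendall test, allowing for serial correlation.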